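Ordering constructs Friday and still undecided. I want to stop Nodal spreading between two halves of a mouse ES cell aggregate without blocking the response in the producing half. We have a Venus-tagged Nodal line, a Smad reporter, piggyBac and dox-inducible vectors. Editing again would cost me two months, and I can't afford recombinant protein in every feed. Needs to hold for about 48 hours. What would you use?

I'd order a dox-inducible, membrane-anchored anti-GFP nanobody (a morphotrap, vhhGFP4 fused to CD8 and mCherry) in piggyBac and put it only in the receiving half. It binds Venus, so it should catch Nodal at the boundary while leaving the producers free to respond. Allow two to three weeks for selection and sorting.

Before Friday, check that Venus stays on the mature ligand after cleavage and that both alleles are tagged. Build the receivers from that line too, since Nodal induces itself and untagged Nodal could relay past the trap.

Sort for uniform, bright mCherry, which helps avoid gaps and saturation. Start dox 24 hours before joining the halves, try 0.1 to 1 µg/ml, and refresh it daily. Compare the Smad reporter at 24 and 48 hours with no-dox aggregates and an SB431542 control (10 µM). Expect a Venus rim at the interface and possibly a responding row of cells, because captured ligand can still signal. Confirm that rim before interpreting the reporter, since a compatible tag doesn't guarantee capture.

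Order a nonbinding nanobody control too. If Nodal leaks through, try low trap expression in the producers as well, checking that their response survives. If nothing is captured, a kinase-deleted Nodal receptor with Cripto might work as a sink in the receivers, though depletion may be partial. If some Nodal is untagged, use inducible Smad7 in the receivers, though that blocks their response and relay rather than ligand movement.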